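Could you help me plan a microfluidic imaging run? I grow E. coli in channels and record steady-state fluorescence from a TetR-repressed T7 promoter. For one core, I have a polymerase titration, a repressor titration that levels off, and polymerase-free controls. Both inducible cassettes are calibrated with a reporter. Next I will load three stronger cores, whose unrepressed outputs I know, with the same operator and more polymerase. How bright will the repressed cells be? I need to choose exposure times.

Expect brighter cells, because these promoters keep a leak that extra TetR cannot remove. It scales with drive, x = T/K_A, which is polymerase level over the core's activation constant. Reusing your old plateau would underestimate brightness.

Fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor level. The polymerase titration gives background β, maximum α, K_A and a freely fitted m. The repressor titration gives K_R, n and the operator's coefficient, δ = (plateau − β)/x.

Get each new K_A from unrepressed output at subsaturating polymerase, keep the other parameters, and set exposures for β + δx.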